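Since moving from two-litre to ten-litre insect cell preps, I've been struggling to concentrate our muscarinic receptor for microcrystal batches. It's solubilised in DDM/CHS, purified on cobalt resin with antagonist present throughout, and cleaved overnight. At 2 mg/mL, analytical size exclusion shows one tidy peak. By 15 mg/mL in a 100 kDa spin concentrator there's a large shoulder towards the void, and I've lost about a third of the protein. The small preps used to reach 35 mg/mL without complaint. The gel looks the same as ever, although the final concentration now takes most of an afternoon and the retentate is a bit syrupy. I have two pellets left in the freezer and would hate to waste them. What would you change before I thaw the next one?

I'd cut the amount of detergent reaching the concentrator. DDM/CHS micelles are largely retained by a 100 kDa membrane, and the slow, syrupy finish suggests that your larger elution volume is leaving you with several percent detergent. For example, 50 mL at 0.05% becomes as much as 5% in 0.5 mL. That can destabilise the receptor and also disrupt cubic phase formation.

Before thawing anything, compare starting volume times detergent concentration per milligram of receptor for the small and large preps. If you have leftover retentate, check it against DDM standards by thin-layer chromatography or a sugar assay.

For the next prep, I'd make these changes.

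- Size the cobalt bed to the expected receptor yield, wash into about 0.02 to 0.025% DDM with proportionate CHS, and pool only the peak fractions.
- Do most of the concentrating on resin. Remove the imidazole, rebind to 0.5 to 1 mL of nickel resin before cleavage, and elute in a few millilitres. Desalt before the overnight digest.
- Keep the antagonist saturating in every buffer, since five times more receptor can deplete a low concentration.
- Spin at 4 °C in five-minute bursts at about 1,000 to 2,000 g, mixing gently between them, so protein doesn't pile up at the membrane.

If the detergent per milligram turns out to be unchanged, the likelier culprit is that local pile-up during a long spin on an overloaded membrane. Split the load across several concentrators at the old protein load per device. Less likely is poorer receptor from the larger culture, which a gel would miss. A lower melting temperature or less ligand binding per milligram in the dilute material would point you to harvest time and aeration.

Try this on a two-litre equivalent broken off one frozen pellet, running size exclusion at 5, 10 and 20 mg/mL and stopping if the shoulder appears. If it behaves, the safest way to use the rest is as parallel preps of that size, pooled at the end.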